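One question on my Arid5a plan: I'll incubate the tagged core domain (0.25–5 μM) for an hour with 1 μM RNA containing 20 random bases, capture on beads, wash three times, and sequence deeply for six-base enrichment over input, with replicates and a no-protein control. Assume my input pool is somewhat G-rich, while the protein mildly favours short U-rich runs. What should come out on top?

I start with the readout, which divides each hexamer's frequency in the bound RNA by its frequency in the input. The pool's G excess largely cancels, so G-rich sequences can dominate raw counts without leading the enrichment. U-rich hexamers will be rarer, but deep sequencing should cover them well.

Could the handling favour G anyway? G-rich RNA can fold, mask U runs through G·U pairing, or stick to beads and tags, while three washes will strip some weak complexes. To reverse the ranking, that background would have to be more sequence-selective than the protein's contribution. With only a modest G excess, most 20-base inserts won't form stable quadruplexes or bury every U run, so I mainly expect weaker enrichment. The no-protein control will expose bead preferences, and a real protein signal should vary with concentration.

I also wonder whether counting six bases imposes the answer. A short U run fits inside a hexamer, so it will lift a family of overlapping words with varying flanks. Counting five or seven bases would change their order and scores, but hardly their U-rich character. Length would matter much more for a long or split site, which isn't the preference assumed here.

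I therefore expect U-rich hexamers, those containing runs such as UUU or UUUU, to come out on top, with modest enrichment over input and above the no-protein control. I'd read them as one family reflecting a mild preference, without expecting a single sharp consensus or necessarily UUUUUU in first place.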